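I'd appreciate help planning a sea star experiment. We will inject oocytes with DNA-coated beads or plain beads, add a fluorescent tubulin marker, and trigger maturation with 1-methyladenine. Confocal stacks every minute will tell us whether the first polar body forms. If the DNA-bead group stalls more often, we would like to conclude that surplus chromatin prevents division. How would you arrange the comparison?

Most people would film both bead groups together and subtract, but that removes imaging stress only if they are equally vulnerable. In mouse germinal-vesicle oocytes given a metaphase II spindle-chromosome complex, confocal filming produces an arrest that unfilmed cells escape. This is unproven in sea stars, so start by checking for it.

Keep some marker-injected oocytes from each bead group off the microscope, in seawater at the same temperature. Score their polar bodies alongside those of the filmed cells. Blame the chromatin only for the deficit that remains between the unfilmed groups.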